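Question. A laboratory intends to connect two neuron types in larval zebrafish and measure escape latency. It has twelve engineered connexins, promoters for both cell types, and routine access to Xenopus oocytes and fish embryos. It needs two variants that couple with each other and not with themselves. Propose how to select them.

Model answer. Selectivity is needed in one particular host, yet could be measured in another. Because cellular context can alter what a protein binds, a substitute host may misclassify candidates.

An engineered connexin can self-couple in oocytes without detectable self-coupling in mammalian cells or animals, which is why mammalian tests should govern redesign for mammalian work. The example is solitary and unexplained. For fish it raises only a suspicion that an oocyte screen would reject usable variants.

The deciding assay should therefore resemble the fish. Retain any oocyte positives, express the candidates in zebrafish cells, confirm membrane localization, and record from like and unlike pairs against untransfected background. Then put each shortlisted variant on both sides of the larval circuit, comparing with untreated larvae and those given the intended pair. Select pairs that act only together, and redesign variants that self-couple in the fish assays.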